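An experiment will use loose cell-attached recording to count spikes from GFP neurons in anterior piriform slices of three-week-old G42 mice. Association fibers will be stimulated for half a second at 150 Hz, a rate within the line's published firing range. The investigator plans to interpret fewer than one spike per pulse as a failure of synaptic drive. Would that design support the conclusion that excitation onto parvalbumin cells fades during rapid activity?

It would not. Each recorded spike requires both sufficient input and a cell able to fire again. For stimulation rate f and maximum sustained firing rate F, spikes per pulse are limited to roughly F/f. Assigning missed spikes to synapses therefore requires F to exceed f comfortably.

The published range comes from neocortex. Young anterior piriform G42 cells have high resistance, broad spikes and strong adaptation, with F near 70 Hz. Since 70/150 is about half, many pulses could go unanswered with undiminished input.

F must therefore be measured independently of the synapses. Make whole-cell recordings from about five labeled cells in piriform and five in neocortex of the same slices, comparing maximum rate, resistance and spike width. Use published values if both agree with them, and question technique, age or the line if neither does. If piriform alone differs, choose stimulation rates from your measurements and stain for parvalbumin.

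Then measure synaptic currents directly to test for fading, and, even if firing matched, compare density and firing with local PV-Cre cells before extending the conclusion to the class.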